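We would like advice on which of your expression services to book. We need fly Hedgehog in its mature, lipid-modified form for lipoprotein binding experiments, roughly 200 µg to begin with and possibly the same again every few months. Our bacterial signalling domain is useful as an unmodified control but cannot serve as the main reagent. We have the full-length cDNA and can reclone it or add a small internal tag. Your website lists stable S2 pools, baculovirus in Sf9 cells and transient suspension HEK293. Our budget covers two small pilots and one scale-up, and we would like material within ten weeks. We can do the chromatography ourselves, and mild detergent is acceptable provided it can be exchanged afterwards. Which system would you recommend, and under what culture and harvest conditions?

We recommend a stable S2 pool expressing full-length Hedgehog, with the protein purified from cell membranes, where most of the dually lipidated form stays. S2 cells have the native processing machinery, and a frozen pool makes repeat batches economical. Run Sf9 baculovirus in parallel as your second pilot. It may yield more, but is more likely to give uncleaved or incompletely palmitoylated protein. HEK293 would be preferable mainly if speed became the overriding concern.

Keep the signal peptide and the entire C-terminal domain, which attaches the cholesterol. Both ends of the mature protein carry lipid, so place a small affinity tag internally in the signalling domain, ideally at a previously validated site.

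For S2, use a metallothionein promoter and shake at 25 to 27 °C in medium with 5 to 10% serum. Add a water-dispersible cholesterol concentrate at the supplier's 1× from about five days before induction until harvest. Hedgehog cleavage consumes cholesterol, which insect cells cannot make and serum may not supply in sufficient amounts. The gain depends on your serum and expression level, so blot lysates at 0, 0.5×, 1× and 2× and use the lowest well-tolerated dose at which the processed fraction plateaus. Induce at about 5 million cells/mL, comparing 100 and 500 µM copper sulphate and harvests at 48 and 72 hours. For Sf9, infect 2 million cells/mL at a multiplicity of about 2 and harvest at 48 to 60 hours, before substantial lysis.

Request washed, frozen pellets, because Hedgehog released into serum-containing medium can already be bound to lipoproteins. Extract the membranes in about 1% CHAPS or octyl glucoside with protease inhibitors, then use affinity chromatography followed by cation exchange or size exclusion. Both detergents dialyse readily, but the protein tends to aggregate without them, so dilute or exchange it in the presence of your lipoproteins and include a Hedgehog-only control.

Choose between the pilots on recovered mature protein, roughly 20 kDa, and confirm both lipids by intact mass spectrometry, since a gel cannot establish palmitoylation. Your bacterial protein is a useful reference. If palmitoylation is low, reduce expression or coexpress the acyltransferase Rasp.

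Allow about six weeks for cloning and selection, one for the pilot and two to three for scale-up, which makes ten weeks feasible for pellets but tight. Provisionally budget for 2 to 5 litres, with the pilot yield setting the final volume.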